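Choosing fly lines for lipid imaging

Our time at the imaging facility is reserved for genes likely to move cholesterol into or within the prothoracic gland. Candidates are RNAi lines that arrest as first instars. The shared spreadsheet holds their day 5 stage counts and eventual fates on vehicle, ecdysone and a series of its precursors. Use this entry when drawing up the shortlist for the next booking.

Shortlist lines that develop essentially normally on cholesterol.

1. Look up the furthest stage reached. Ranking by L2 gains would waste bookings, because spare substrate often gets larvae with widespread enzyme shortages that far.
2. Set each precursor's L3 fraction beside ecdysone's, which shows how much recovery is achievable. Book lines where cholesterol matches it and development finishes.
3. Redirect the others to ring gland expression analysis. A sharp improvement at one intermediate implicates the preceding conversion, while incremental gains tentatively suggest that many enzymes are low.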